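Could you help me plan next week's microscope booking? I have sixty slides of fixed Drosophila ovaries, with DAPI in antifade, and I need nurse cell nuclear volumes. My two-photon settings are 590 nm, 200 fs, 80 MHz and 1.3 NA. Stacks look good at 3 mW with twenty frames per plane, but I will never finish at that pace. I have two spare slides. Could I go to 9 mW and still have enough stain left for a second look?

Quite possibly. The familiar cubic rule would put you off by predicting 27 times faster bleaching, but it transfers poorly to DNA stains. With your setup, expect fading to follow power to an exponent above 1 and no greater than 2, so it should be 3–9 times faster. Signal follows an exponent near 1.7, allowing up to 6.5 times fewer frames. Bleaching per completed stack should therefore stay roughly where it is.

Your main risk is saturation, which may begin around 7 mW. If you gain only fivefold in signal, you could pay 9/5, or 1.8 times, the bleaching.

These figures have a narrow basis, so use your spares. Measure signal per frame, S, at 3, 5, 7 and 9 mW. If it flattens, drop back to 3 mW. Recovery means saturation, while lasting loss means bleaching. Next, record decays on untouched egg chambers at each power, correct for laser drift, and fit the initial rate per frame, k. Pick the quickest setting whose k/S you can afford. Finally, confirm at equal counts that nuclear structure and volumes are preserved.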